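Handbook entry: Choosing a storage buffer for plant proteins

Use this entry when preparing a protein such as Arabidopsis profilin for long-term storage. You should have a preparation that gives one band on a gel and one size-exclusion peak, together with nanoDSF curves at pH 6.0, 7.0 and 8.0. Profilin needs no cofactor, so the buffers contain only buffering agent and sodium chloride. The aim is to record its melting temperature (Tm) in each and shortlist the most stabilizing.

A Tm reflects the protein plus whatever is bound to it. Even pure proteins without known metal sites can carry stray zinc that raises Tm. Histidines bind metal better above about pH 6.5, so contamination could reorder your buffers.

1. Reserve half the stock untreated, because the comparison reveals the effect.
2. Wash Chelex resin and equilibrate it in each buffer until the pH holds, because fresh resin is alkaline.
3. Treat protein, buffer and any ligand separately with about 50 mg/mL resin, mixing gently for an hour. Each can supply metal.
4. Remove the resin, transfer to metal-free plastic, and recheck pH and concentration, which can drift.
5. Melt both halves in triplicate at every pH, matching concentration and ramp rate so that only treatment differs.
6. Calculate Tm(untreated) − Tm(treated). If it clearly exceeds scatter, confirm that 1 mM EDTA mimics treatment and retreatment changes nothing. One equivalent of the suspected metal should raise Tm again, arguing against damage.
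7. Rank buffers by treated Tm and record the treatment, since contamination may vary between batches.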